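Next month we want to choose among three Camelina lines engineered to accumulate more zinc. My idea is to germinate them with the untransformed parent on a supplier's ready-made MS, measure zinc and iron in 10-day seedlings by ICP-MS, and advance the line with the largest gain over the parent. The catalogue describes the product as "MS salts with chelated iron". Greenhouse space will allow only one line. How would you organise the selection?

First ask the supplier for the complete composition, and specifically whether it includes ferric citrate or any other citrate. One MS product reportedly carries 50 µM, although the standard recipe has none. In Arabidopsis at ten days, citrate decreases iron and can open a zinc gap between a mutant and its control. Nobody can assume the same or the opposite for Camelina, so check before trusting the parent to cancel out the medium.

If the product is free of citrate, use it. If it contains citrate or the supplier won't tell you, I would try a homemade medium alongside it.

For each litre, use 1650 mg NH₄NO₃, 1900 mg KNO₃, 440 mg CaCl₂·2H₂O, 370 mg MgSO₄·7H₂O and 170 mg KH₂PO₄. From stocks, add 6.2 mg H₃BO₃, 16.9 mg MnSO₄·H₂O, 8.6 mg ZnSO₄·7H₂O, 0.83 mg KI, 0.25 mg Na₂MoO₄·2H₂O, and 0.025 mg each of CuSO₄·5H₂O and CoCl₂·6H₂O. Supply iron with 27.8 mg FeSO₄·7H₂O and 37.3 mg Na₂EDTA·2H₂O.

Separate the batch into thirds, with citrate at 0, 50 and 100 µM, and then adjust each to pH 5.7. Sow the parent and all three lines on these and the bought medium, keeping sugar and agar the same.

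Sample on day 10 and a few days later to see whether the ranking depends on age. Take three replicate pools per combination, each large enough for your facility's minimum dry mass. Rinse them four times in distilled water, dry at 75°C for three days, weigh and analyse.

Work out line-to-parent ratios, treating concentration and total metal separately, and test the line-by-citrate interaction at each harvest. If the ratios are steady across media, keep the product and advance the leader. If only the product gives different ratios, look into its other components. If they change with citrate, describe the gain as conditional and favour the line whose advantage holds best across the conditions.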